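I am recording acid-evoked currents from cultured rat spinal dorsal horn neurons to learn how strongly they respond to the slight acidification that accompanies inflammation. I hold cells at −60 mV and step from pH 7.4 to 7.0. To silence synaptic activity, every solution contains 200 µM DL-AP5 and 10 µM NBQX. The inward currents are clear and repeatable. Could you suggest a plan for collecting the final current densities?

Currents at pH 7.0 lie on the steep foot of the activation curve of acid-sensing ion channel 1a (ASIC1a), so a small gain in proton sensitivity enlarges them considerably. The L-isomer in DL-AP5 potentiates this channel directly, as glutamate does. Your densities could therefore be inflated. The evidence is limited, and your dose cannot be assumed inert.

Collect the final data in 50 µM pure D-AP5 with 10 µM NBQX. Match solutions within 0.02 pH units after adding drugs, since an error of 0.1 can imitate the entire effect. Leave over a minute between steps.

To see whether your earlier recordings are usable, apply D-AP5, your racemate and D-AP5 again to the same cells. Do this at pH 7.0, because saturated peaks at pH 6.0 conceal potentiation. Confirm that ASIC blockade removes the current.

If you later study survival after oxygen-glucose deprivation, include groups with ASIC1a inhibited. Even blockers with no direct action on the channel can raise extracellular glutamate there and worsen ASIC-dependent death.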